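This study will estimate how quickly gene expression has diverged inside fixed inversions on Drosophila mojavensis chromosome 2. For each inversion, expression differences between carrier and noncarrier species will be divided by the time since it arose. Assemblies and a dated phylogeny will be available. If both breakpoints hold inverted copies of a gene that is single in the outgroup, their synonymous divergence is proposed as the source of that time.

Such copies arise either with the inversion or through an earlier duplication that it splits, and the outgroup can have one copy in both cases. In Drosophila, older copies inflate the age, which would depress our rates. Although that gap is supported only by synonymous divergence within one gene pair, we will take ages from the carriers. Each inversion will be bounded by their common ancestor and their split from the closest noncarrier. We will calculate rates at both bounds, adding a working estimate from the copy date, K/0.0222 million years for divergence K, only where it falls between them.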